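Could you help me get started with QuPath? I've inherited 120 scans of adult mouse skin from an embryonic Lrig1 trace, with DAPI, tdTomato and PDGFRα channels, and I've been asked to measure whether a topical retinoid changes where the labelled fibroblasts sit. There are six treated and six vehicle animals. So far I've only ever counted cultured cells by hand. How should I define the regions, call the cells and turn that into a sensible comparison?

I'd measure each labelled fibroblast's relative depth in the dermis, then compare animals. Create a QuPath project, set the image type to fluorescence, check the pixel size and mask the image names. Develop the method on about six scans spanning both groups and the range of staining quality.

Draw the dermis from the epidermal basement membrane to the top of the fat, and annotate the fat separately. Exclude folds, follicles and sebaceous glands, since Lrig1 also labels epithelium. Score the dermal sheath around each follicle separately, as labelled cells accumulate there. Add separately classified lines along the upper and lower dermal boundaries.

Run Cell detection on DAPI, starting with 0.5 µm pixels, sigma 1.5 µm, nuclear areas of 10 to 150 µm² and 2 µm cell expansion. Adjust the threshold until the outlines match the nuclei. Make a single measurement classifier for each marker and combine them to find double positives. Nuclear mean usually works well for tdTomato, and cell mean for PDGFRα. Efficient embryonic Lrig1 induction also labels lower (reticular) fibroblasts, so don't use that layer as your tdTomato negative. Uninduced skin is best. Check against hand counts of a few hundred cells, aiming for agreement within about 10%. If crowded nuclei merge, try the StarDist extension.

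Use Distance to annotations 2D to get each cell's distance from both lines. Relative depth is the upper distance divided by their sum, so zero is the top and one the bottom. Turn the detection and measurement steps into a script from the Workflow tab, run it across the project and export the measurements.

Calculate one median depth per mouse and compare six against six with Welch's t-test, showing all twelve points and the difference with its confidence interval. As supporting measures, report the labelled fraction of PDGFRα-positive cells in each third of the dermis and in the fat, plus labelled cells per millimetre of skin. These help distinguish redistribution from local gain or loss. Deep label alone doesn't show a retinoid effect, so look for a shift from vehicle and check that both groups were induced identically.

Record dermal thickness and hair cycle stage as you annotate, because retinoids can alter both and shift apparent depth without any cells moving.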